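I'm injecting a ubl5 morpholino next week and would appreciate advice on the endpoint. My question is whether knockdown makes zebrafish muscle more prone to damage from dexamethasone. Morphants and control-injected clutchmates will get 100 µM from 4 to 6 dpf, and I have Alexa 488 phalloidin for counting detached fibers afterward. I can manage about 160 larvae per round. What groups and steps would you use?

A countable lesion forms when a fiber loses its attachment and recoils from the somite boundary. Your treatment induces atrophy genes, but usually leaves those attachments looking intact, so fixing straight away could give you a sheet of zeros. Finishing with heat produces mild detachment in treated wild types and more in ubl5 morphants.

Make eight groups of twenty, crossing morpholino or control, drug or vehicle, and heat or no heat. Don't warm anyone before dosing. On day 6, give the heated groups 60 minutes at 39 °C, unanesthetized, while the rest wait at 28.5 °C. Make sure the morphants swim about as much as their clutchmates. Then fix without delay, stain and count from coded slides.

Cut the heating time if control-injected larvae in vehicle are injured. Should nothing detach anywhere, test unheated siblings for fbxo32 and trim63a induction.

This is a workable assay, although an advantage over direct fixation in separating groups is unproven. Run both arms, and call the heated result susceptibility to detachment under heat challenge.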